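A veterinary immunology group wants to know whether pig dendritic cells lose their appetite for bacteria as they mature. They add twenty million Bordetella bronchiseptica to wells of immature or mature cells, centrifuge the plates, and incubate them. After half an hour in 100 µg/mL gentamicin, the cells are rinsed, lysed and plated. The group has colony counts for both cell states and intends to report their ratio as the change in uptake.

Taken at face value, that ratio could understate a real difference. Let N be the input, u the fraction internalized, p the fraction of those that stay protected, and B the surviving outside bacteria. The count is C = Nup + B, so a ratio of counts reliably reflects uptake when B is negligible and p is near one.

Recovery from inside cells can be as low as 0.01%, or 2,000 CFU here. If a fraction s survives the drug, B can approach Ns. Suppose s is 0.001. Then B could reach 20,000, and true counts of 6,000 and 2,000 would read as 26,000 and 22,000. Rinsing removes only part of B.

We must therefore drive s below detection. Expose the whole inoculum, without cells, to 0.25–2 mg/mL gentamicin for 30 minutes, wash, and plate the entire sample. Use the smallest concentration that reproducibly leaves no colonies. Expect roughly 1 mg/mL, ten times the group's dose, though that estimate has a narrow basis.

Finally, p falls when cytotoxic bacteria rupture membranes. Omit centrifugation, which accelerates this, and confirm that lactate dehydrogenase release matches uninfected wells.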